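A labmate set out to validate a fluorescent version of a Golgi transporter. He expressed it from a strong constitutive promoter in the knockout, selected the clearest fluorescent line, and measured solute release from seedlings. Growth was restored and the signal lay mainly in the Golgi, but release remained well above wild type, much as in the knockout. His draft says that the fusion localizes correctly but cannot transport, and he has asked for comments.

The draft's conclusion does not follow, because both too little and too much transporter can increase release. In a knockout, solute seems to be retained in the lumen and carried out by secretion. In a strong overexpressor, a minor fraction of the protein can arrive at the plasma membrane, where it probably exports solute directly. Meanwhile the Golgi pool can rescue growth and dominate the image. Selecting for brightness favors exactly this outcome.

The essential revision is to repeat complementation with the native promoter. He needs at least two independent lines, with transcripts measured relative to wild type. Merely choosing a somewhat dimmer constitutive line is unsafe, since nobody knows the level at which the effect begins.

Wild type, knockout, new lines and the original line should go through one assay. He should allow about two hours for tracer uptake, wash in the cold, and follow release into medium with unlabeled solute. Fractional efflux is M/(M + T), where M and T are the medium and tissue counts. Wild-type values in the new lines would establish that the fusion works.

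The overexpressor then belongs in a separate gain-of-function experiment with four parts.

1. He should measure an unrelated solute, such as nitrate, to check for general leakage.

2. He should inspect cell edges using an outline stain, imaging strong and native lines with the same settings.

3. He should apply 100 micromolar brefeldin A alongside a solvent control. Secretory loss should fall more than surface export, although this contrast remains a prediction and the drug has broader trafficking effects.

4. He should express the construct in wild-type leaves beside an empty vector. Higher efflux there cannot be blamed on failure to complement.

Solute-specific release together with surface signal would suggest an active, partly misplaced protein. That evidence is indirect, and not all Golgi transporters behave this way, so he should word the explanation cautiously.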